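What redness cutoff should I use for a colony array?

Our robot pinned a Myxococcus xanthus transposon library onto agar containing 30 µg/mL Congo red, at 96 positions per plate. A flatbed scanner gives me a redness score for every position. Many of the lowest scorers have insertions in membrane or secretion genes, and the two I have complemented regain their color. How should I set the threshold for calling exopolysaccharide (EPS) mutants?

Use a cutoff only to choose candidates. Your library grew on a dye that can inhibit envelope mutants at that dose, and a scanner records thin growth as low redness even when EPS production is normal. Complementation repairs dye resistance too, so it cannot validate the EPS interpretation.

Repin the candidates onto matched plates with and without Congo red, scoring growth apart from color. Then titer them, because a pin delivers enough cells to disguise poor survival. Plate tenfold dilutions on both media in triplicate and divide the viable count with dye by the count without. A ratio well below the parent's marks a sensitive strain.

Next, spot them on separate 0.5% agar plates containing either 20 µg/mL trypan blue or 50 µg/mL calcofluor white. Check that growth matches the parent's and that a known nonproducer stains weakly. Call reduced EPS when both stains are weaker. Keep sensitivity in its own column, since a strain can have both defects. There is too little evidence to predict what share of your hits will change.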